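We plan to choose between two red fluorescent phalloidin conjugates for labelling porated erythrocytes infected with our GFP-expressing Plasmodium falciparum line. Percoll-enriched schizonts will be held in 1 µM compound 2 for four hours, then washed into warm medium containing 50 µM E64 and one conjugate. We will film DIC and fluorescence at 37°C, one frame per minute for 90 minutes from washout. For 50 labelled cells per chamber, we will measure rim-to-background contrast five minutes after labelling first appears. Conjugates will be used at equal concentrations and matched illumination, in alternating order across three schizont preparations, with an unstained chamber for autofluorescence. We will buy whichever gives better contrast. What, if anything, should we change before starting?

Compound 2 holds mature schizonts just short of egress, and washing it out should release many within roughly 10 to 30 minutes. E64 blocks final rupture of the erythrocyte membrane while allowing poration, so phalloidin should gain access to an actin skeleton that stays in place. Ninety minutes leaves ample room for that and a five-minute measurement.

I first wonder whether E64 has time to act when added only at washout. At 50 µM, with irreversible inhibition and several minutes before the relevant proteolysis, it should protect most cells. A few escapes would cost both conjugates equally, and fifty cells is a modest demand on an enriched preparation.

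Next comes the speed of labelling. A molecule this small diffuses across an erythrocyte in well under a second, so passage through pores and binding will set the pace. At submicromolar concentrations I would expect binding to take minutes, meaning that five minutes may fall short of the plateau. But a conjugate that labels faster really is more useful for filming poration. Sampling once a minute introduces some timing error, which should largely average out over 150 cells per dye.

Bleaching could distort a long movie, yet each rim receives only about five exposures between appearing and being measured, while the free dye is replenished by diffusion. Unbound dye will raise the background, but that belongs in the contrast you want to compare. GFP should contribute little through ordinary red filters, and the unstained chamber will reveal any such signal along with autofluorescence. Haemozoin lies mostly away from the rim.

Finally, later chambers may contain older or longer-arrested parasites. Alternating the order limits that bias, and timing each cell from its own labelling removes most of the variation in egress delay.

I would run the comparison unchanged and buy the conjugate with better contrast, checking only that its advantage holds within each of the three preparations. I am confident this design will reveal any difference large enough to matter for your imaging.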